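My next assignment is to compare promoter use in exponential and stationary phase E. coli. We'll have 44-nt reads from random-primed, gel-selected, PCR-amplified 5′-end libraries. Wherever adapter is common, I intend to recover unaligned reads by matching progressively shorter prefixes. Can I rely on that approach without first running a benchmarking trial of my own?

Yes. Prefix matching works for this very type of library. Adapter sits at the read's 3′ end, so shortening from there preserves the position I want. It hasn't been shown to beat trimming, but my comparison doesn't need it to. Full-length matching alone could cost me half the reads, despite the gel, and understate promoters with mostly short inserts.

For both phases, I'll store exact whole-read matches, cut one 3′ base off the rest, and repeat to about 15 nt. As part of the normal run, I'll retain only lengths where real reads map clearly more often than shuffled copies.

My counts will stay split by 5′ position, strand and matched length, with 1/n weights for reads at n sites and a unique-only version. For each phase and length, I'll divide a promoter set's fraction of mapped reads by its fraction of the genome, alongside non-promoter controls. I'll go straight to the real data and report the phase differences that hold in unique reads at retained lengths.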